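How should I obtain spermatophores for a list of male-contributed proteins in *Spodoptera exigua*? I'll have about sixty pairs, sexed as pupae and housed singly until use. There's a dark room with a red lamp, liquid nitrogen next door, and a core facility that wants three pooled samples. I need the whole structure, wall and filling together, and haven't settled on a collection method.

Best answer. The usual fear is leftovers from an earlier mating, but moths housed singly since pupation are virgins, so you can forget that.

The harder issue is that you want one party's product, and it normally takes shape inside a second party. Anything made that way can pick up material that rinsing may not remove. A dissected spermatophore could therefore put female proteins on your male list, in numbers nobody has measured. Filtering against virgin females would cost you proteins common to both.

Fortunately, needing the whole structure doesn't commit you to dissection. A male of this species that loses his mate five minutes into copulation keeps going and completes the spermatophore outside her.

Pair them in the dark period and note when each couple joins. At five minutes, ease them apart without straining his genitalia, and move him to a clean container. When the spermatophore is complete, take it with clean forceps. Spend a few pairs first on learning the timing and success rate, and discard anything damaged or partial. Purity is inferred, so check your list against natural spermatophores and virgin tracts of both sexes.

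Don't expect everything to be intact, because at least one protein is still cleaved, which implicates the male's own proteases. Snap-freeze promptly, extract with inhibitors, and ask the facility for a semi-tryptic search.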